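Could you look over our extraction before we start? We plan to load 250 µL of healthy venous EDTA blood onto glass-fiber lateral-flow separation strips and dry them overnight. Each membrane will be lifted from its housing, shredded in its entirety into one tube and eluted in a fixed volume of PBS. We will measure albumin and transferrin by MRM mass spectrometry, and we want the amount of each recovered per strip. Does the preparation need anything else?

Your preparation suits the question. Position matters on these strips when a cut piece has to represent the plasma, because the 5 mm adjoining the red cells gives almost double the protein per area of the following 15 mm. You are putting the entire membrane into the tube, so everything is collected wherever it dried. Trimming would only throw away part of the amount you want to measure. Shred each membrane, elute, mix well, and multiply each measured concentration by the elution volume to report recovery per strip.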